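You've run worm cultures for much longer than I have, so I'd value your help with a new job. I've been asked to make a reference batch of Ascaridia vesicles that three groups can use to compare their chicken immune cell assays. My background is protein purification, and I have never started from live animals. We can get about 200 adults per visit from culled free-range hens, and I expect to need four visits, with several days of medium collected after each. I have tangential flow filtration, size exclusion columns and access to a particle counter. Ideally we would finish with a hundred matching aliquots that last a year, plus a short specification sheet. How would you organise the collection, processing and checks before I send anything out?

I'd freeze each visit separately, test it, then pool and aliquot once. Gut bacteria are the main threat, because their vesicles and whole mycoplasma copurify and stimulate chicken cells.

Transport worms warm, wash extensively and culture at 37 to 40 °C in serum-free RPMI with penicillin, streptomycin, gentamicin and amphotericin, allowing roughly 5 mL each. Mycoplasma can survive these, so add ciprofloxacin (10 µg/mL in washes, 5 throughout culture). Discard the first four hours, then harvest daily for three days. Plate each harvest and PCR-test for mycoplasma, which plates and endotoxin assays miss, rejecting contaminated flasks.

Clarify, filter at 0.45 µm, concentrate by 100 kDa TFF, run size exclusion and freeze. Check endotoxin before pooling, and use visit one to confirm yield and check whether ciprofloxacin alters motility or vesicle activity.

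Store single-use aliquots at -80 °C, with matching process blanks. Specify count, size, protein, electron microscopy, sterility, mycoplasma status, endotoxin and assay activity. Reserve twenty extra for uniformity and stability checks at 0, 3, 6 and 12 months, and ship on dry ice.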